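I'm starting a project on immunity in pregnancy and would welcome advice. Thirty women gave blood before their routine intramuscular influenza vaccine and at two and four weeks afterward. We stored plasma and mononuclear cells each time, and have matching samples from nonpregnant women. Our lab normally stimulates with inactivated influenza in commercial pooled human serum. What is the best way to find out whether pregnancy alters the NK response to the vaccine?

Most people would begin by staining CD107a and CD25 across visits in the usual serum. Both groups could then look unresponsive, because adult pools contain influenza IgG that already drives those markers at baseline. CD25 also requires type I interferon and shows no detectable IL-2 dependence, so it says little about T cell help.

The key is to use IFN-γ for changes in the cells, and CD107a with each woman's own plasma for changes in antibody.

1. Divide a batch-tested serum lot. Treat one part with protein G Sepharose, filter it sterile and confirm by ELISA that about 95–98% of influenza IgG is gone. Make 10% medium from each part.
2. Recover all of a woman's samples together, allowing 4–6 hours of cytokine-free rest.
3. Seed 200,000 cells per well in both media, with or without antigen, and include anti-CD107a. Add brefeldin A and monensin at 15 hours and harvest at 18. If signals are faint, supplement with 12.5 pg/ml IL-12 and 10 ng/ml IL-18, including in the controls.
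4. Subtract each matched control. The IFN-γ difference between visits within a medium estimates cellular change, while the difference between media estimates what IgG contributes to each marker. Expect only about half of donors to rise at two weeks.
5. Compare groups within cytomegalovirus serostatus and CD57 subsets, since an excess of seropositive women could mimic a poor boost. Include 5 ng/ml IL-12 with 50 ng/ml IL-18, where their enhancement tends to show.
6. Expose identical baseline cells to split antigen for six hours with baseline or two-week plasma. Compare CD107a by vaccine type, then try four-week plasma, whole inactivated virus or 18 hours.

Injection can increase the plasma-driven response, but decreases also occur, and labs have not reached agreement. The evidence is limited and may not extend to pregnancy. Check the direction yourself, and make sure that depletion cuts CD107a and CD25 while preserving IFN-γ, and that anti-IL-2 cuts IFN-γ relative to its isotype control.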